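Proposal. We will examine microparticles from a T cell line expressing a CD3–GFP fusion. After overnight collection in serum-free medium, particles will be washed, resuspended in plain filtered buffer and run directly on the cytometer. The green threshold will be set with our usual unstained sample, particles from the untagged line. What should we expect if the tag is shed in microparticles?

Review. Calling particles positive against an unstained sample often invites trouble, because an added probe can adhere where it has no target and the blank cannot show this. Anti-CD3 can light up microparticles that lack CD3, even relative to an isotype. That is why antibody experiments need the same antibody on identically prepared antigen-negative particles.

For that error to arise, however, something has to be added that can stick. Your cells make the fluorophore themselves, and the particles meet only buffer. The relevant background is autofluorescence and instrument noise, which your unstained sample captures.

Expect a shift into the green gate if individual particles carry enough GFP to be seen, though no shift would leave small or dim particles unaccounted for. Go ahead with the unstained threshold as proposed.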